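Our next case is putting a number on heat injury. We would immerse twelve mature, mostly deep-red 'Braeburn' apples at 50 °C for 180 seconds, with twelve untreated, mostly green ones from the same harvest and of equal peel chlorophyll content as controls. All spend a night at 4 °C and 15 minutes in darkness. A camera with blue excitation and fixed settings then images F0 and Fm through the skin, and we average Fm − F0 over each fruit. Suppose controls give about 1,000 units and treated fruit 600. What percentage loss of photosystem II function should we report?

The camera records fluorescence that depends on how much blue light reaches the chlorophyll, as well as on the state of photosystem II. Anthocyanins in the outer peel absorb most strongly in the green, but also take an appreciable share of blue light. Equal chlorophyll content therefore does not mean equal excitation, and your treated apples are the red ones.

Suppose the heat did nothing. A green apple with F0 of 250 and Fm of 1,250 gives a difference of 1,000. A healthy red apple admitting 60% as much light gives 150 and 750, a difference of 600. That reproduces your entire result, with Fv/Fm at 0.80 in both. Screening of that size is plausible in deep-red peel. Three minutes at 50 °C could also cause real injury, but here colour and treatment are confounded.

Would screening spoil Fv/Fm too? Much less, because it scales F0 and Fm together and cancels in the ratio. It would matter mainly if the flash no longer saturated beneath red skin or F0 approached the camera background.

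You should not report 40%, or any percentage, from these differences. Go back to the background-corrected images, calculate (Fm − F0)/Fm for each pixel, and average per fruit, checking flash saturation on red peel. The loss in maximum photosystem II efficiency is then 100 × (1 − treated ratio/control ratio), and it could be near zero. For a clean attribution to heat, randomise colour-matched apples between groups and image each before and after treatment.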